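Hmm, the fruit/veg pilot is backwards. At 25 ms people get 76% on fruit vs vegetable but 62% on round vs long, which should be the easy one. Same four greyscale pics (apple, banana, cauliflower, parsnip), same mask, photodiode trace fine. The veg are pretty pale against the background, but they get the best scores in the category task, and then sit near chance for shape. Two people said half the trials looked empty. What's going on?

Most likely people can't see the vegetables, and are answering "vegetable" whenever the trial looks empty. That works well for category, because both pale items are vegetables, but is useless for shape, because one is round and the other long. It also fits half the trials looking empty. Your 76% is probably measuring detection.

To confirm it, run a short block with about 20% true blanks followed by the mask, and ask for a seen/not seen rating after each response. If blanks are mostly called vegetables and the real vegetables are mostly rated unseen, you have your answer.

Then match the four pictures for mean luminance and RMS contrast within the object, on a mid-grey background, and get their sizes roughly equal. The SHINE toolbox in MATLAB handles the luminance matching. Matched pixels don't guarantee equal detectability, so run a masked present/absent block with half the trials blank. Compare each picture's d′ at intervals clear of floor and ceiling, adjust individual contrasts until detection is similar, and retest. Keep each picture's settings the same in both tasks. If everything is now too hard, try 33, 50 and 67 ms, or the nearest whole frames. Lengthening the exposure alone could leave the visibility cue in place.

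For the real study, keep a detection block and use several examples per cell, including pale fruit and dark vegetables, such as honeydew melon and beetroot. If matching proves awkward, show every picture at several contrasts, chosen so that faintness no longer predicts category.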